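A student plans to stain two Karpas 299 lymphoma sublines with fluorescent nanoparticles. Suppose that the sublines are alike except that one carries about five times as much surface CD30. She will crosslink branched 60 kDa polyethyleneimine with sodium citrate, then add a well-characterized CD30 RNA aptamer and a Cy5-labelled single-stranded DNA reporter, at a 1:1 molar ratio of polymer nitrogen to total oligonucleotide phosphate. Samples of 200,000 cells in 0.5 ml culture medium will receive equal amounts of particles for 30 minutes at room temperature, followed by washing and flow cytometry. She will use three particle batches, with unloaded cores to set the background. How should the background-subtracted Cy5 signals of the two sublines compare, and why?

The ingredient most likely to do a second job is the polyethyleneimine, which can stick particles to any negatively charged cell surface. That requires spare positive charge, though. At one nitrogen per phosphate, with only some of those nitrogens protonated in medium, the oligonucleotides already outweigh the polymer's charge, and citrate adds more negative charge. The loaded particles should be near neutral or negative. Sticking would have to be several times the low subline's specific signal to obscure the difference, which is unlikely at this ratio.

The Cy5 reporter can also bind a little by itself, especially to dead cells. Unloaded cores contain no dye, so subtracting them removes essentially just autofluorescence and leaves this contribution in both samples. For illustration, nonspecific signal equal to a quarter of the low subline's specific signal would turn fivefold into 4.2-fold. A live-cell gate and Cy5 particles bearing a scrambled aptamer would let her account for it.

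The aptamer has side effects too, since any left unincorporated can compete for CD30, while several on one particle can occupy several receptors. Competition should reduce both signals by a similar fraction, whereas multivalent binding or a shortage of particles could bend the proportionality somewhat. With only 200,000 cells in 0.5 ml, particle excess is easy to reach and to confirm by titration. The remaining handling is mild and shared: half an hour at room temperature limits endocytosis, and both sublines meet the same medium and washes.

She should therefore see a clearly higher background-subtracted Cy5 signal in the high-CD30 subline, roughly in line with the fivefold receptor difference and probably somewhat below it. More CD30 captures more aptamer-bearing particles, each bringing its reporter along, and this formulation has little excess positive charge to override that selectivity.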